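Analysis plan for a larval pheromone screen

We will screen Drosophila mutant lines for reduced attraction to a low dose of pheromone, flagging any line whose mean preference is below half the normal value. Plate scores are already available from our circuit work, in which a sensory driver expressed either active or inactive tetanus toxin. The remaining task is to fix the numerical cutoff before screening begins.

The cutoff will be B/2, where B is the mean plate preference of background-matched larvae expressing neither toxin. We will measure B afresh, alongside both toxin groups.

The existing inactive-toxin mean, I, will not set the cutoff. That protein can itself reduce attraction partway toward the silenced level, which would lower our threshold and let real mutants pass as normal. Because the reduction is not universal and has no fixed size, we will apply no correction factor and will report B − I with its confidence interval.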